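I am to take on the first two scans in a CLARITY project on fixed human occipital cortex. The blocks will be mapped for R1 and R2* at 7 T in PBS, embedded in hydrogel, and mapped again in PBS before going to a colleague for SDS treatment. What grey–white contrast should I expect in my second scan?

A before-and-after comparison makes me ask what else the treatment changes, because side effects get charged to the intended change. An alanine meant only to prevent phosphorylation of phospholipase D1 reportedly kills its resting activity too, for unknown reasons.

The equivalent in CLARITY is that lipid removal comes with swelling, which probably dilutes the remaining contrast and inflates the lipids' apparent share. But that requires cleared tissue, and both my scans precede the detergent. Embedding alone changes the rates little.

So I expect strong contrast both times, with white-minus-grey differences in R1 and R2* close to whatever I measure at baseline. I'll scan in PBS as planned and compare the maps directly.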